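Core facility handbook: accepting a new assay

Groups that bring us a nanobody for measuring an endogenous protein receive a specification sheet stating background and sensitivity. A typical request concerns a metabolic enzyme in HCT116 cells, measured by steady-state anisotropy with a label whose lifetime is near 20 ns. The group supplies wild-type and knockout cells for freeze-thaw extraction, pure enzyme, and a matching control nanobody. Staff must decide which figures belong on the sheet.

1. Do not certify background from lysate that has merely been spun. However transparent, it holds DNA and RNA that can make unbound nanobody turn sluggishly, and you would mistake a removable signal for the assay's floor.
2. Split lysate made in EDTA-free buffer with 5 mM MgCl2, the nuclease's cofactor. Give one portion Benzonase and keep both at 37 °C for 90 minutes, so that enzyme is the only difference. Pellet the debris afterward.
3. Measure the control nanobody in both portions and in buffer. The gap between portions is the nuclease-sensitive background. Record it without claiming viscosity as the cause, which remains unconfirmed.
4. Lengthen or strengthen treatment until nothing more is gained, because partial digestion leaves range unrecovered. Check by western blot that wild-type target is still whole and in solution.
5. Only now pursue any remaining offset. Lysate without probe reveals scatter and autofluorescence; after that, look for nonspecific sticking.
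6. Spike pure enzyme into a fixed amount of treated knockout lysate, avoiding saturation, and subtract control readings. Enter 3.3σ/slope on the sheet, using the standard deviation of treated blanks, so the specification describes samples as users will prepare them.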